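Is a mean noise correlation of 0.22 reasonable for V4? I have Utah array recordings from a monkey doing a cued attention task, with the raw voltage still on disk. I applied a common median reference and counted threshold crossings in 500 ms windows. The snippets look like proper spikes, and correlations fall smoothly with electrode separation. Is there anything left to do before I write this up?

Yes, find out how often crossings on two channels land within ±0.5 ms of each other. Chance is about the partner's rate times 1 ms, or 2% at 20 spikes/s. A widespread excess suggests that background voltage left over after your median reference is tripping several electrodes at once. That can happen even at Utah spacing, and it raises correlations while leaving both your snippets and your distance curve looking convincing.

If you see it, deleting a few channels won't help. Go back to the high-passed, referenced voltage X and apply ZCA whitening before thresholding. With channel covariance EΛEᵀ, the matrix is W = E(Λ + εI)^(−1/2)Eᵀ, using a tiny ε for stability. Use this first W only to locate events above 3σ in WX. Leave those times out of X, recalculate the covariance and W, and whiten everything with that second version. Try −6σ of the whitened background as your threshold.

The evidence here is thin, so compare your own coincidences and correlations both ways. Match rates if they drop, since losing spikes also lowers correlations.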